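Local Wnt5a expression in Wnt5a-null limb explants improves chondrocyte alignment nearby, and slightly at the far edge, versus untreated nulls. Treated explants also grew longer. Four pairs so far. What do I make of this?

It looks like a promising local rescue, but it doesn't yet show that Wnt5a acts directly at long range. The slight far-edge improvement could be secondary to elongation, which can itself align cells, a nonspecific effect of the treatment, or simply noise with four pairs. Ligand spread or a relay remains possible.

Add pairs, ideally contralateral limbs with control expression, and score angles blind against distance from the source, treating each embryo as one replicate. Include a time point before lengths diverge, since distant alignment or Vangl2 asymmetry then would argue against a growth effect.

Before claiming a range, express the same construct in explants lacking the receptor (Ror2, ideally Ror1 too), with their own untreated baseline. Count only far-edge improvement exceeding theirs, which estimates the nonspecific effect if that is similar in both mutants.

The most telling follow-up is to move the source to one side. If cells reorient relative to it, Wnt5a is providing direction. If they still align along the original axis, and uniform Wnt5a rescues equally well, it is probably permissive.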